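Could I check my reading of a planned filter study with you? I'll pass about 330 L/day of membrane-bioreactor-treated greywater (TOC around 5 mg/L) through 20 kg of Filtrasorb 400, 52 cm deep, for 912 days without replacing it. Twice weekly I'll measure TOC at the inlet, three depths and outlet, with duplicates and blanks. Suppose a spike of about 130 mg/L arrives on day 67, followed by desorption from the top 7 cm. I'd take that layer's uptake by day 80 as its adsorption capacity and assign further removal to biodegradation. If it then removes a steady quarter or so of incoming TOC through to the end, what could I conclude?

Let's put the two possible sinks side by side. The top 7 cm holds about 2.7 kg of carbon and receives 1.65 g of TOC daily. By day 80 it has seen about 130 g, plus roughly 40 g if the spike lasts a day. If it retains a third to a half, we have a loading of roughly 20–30 mg/g. Removing a quarter for the remaining 832 days adds about 340 g, or nearly 130 mg/g.

Could that still be adsorption? Desorption after a spike doesn't prove exhaustion, since the outer parts of the grains can release material while larger molecules keep diffusing inward. However, to explain the later removal, the layer would need to hold another four to six times its earlier uptake, roughly a quarter of its own weight as organic matter, from a dilute feed. It would also have to do so without slowing as its pores filled. That is unlikely. Even a further uptake equal to the whole first 80 days would explain only about a fifth of it. Some early uptake was probably biological too, which pushes our capacity estimate the other way.

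Can biology keep up? We have roughly 6 L of bed, giving about 25 minutes of empty-bed contact time, in which to remove 1.25 mg/L. That is reasonable for an established biofilter. It needs about 3 mg/L of oxygen, which an aerated feed can supply. Simple particle trapping is a poor alternative, because the membrane has already removed most solids.

We can therefore conclude that the top layer's sustained removal is mainly biodegradation, at about 0.4 g of carbon per day. The day-80 capacity is an operational estimate, and a little slow adsorption may be included in our roughly 340 g total, but that would not overturn your reading. The deeper layers need their own accounting, because they may still be adsorbing.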